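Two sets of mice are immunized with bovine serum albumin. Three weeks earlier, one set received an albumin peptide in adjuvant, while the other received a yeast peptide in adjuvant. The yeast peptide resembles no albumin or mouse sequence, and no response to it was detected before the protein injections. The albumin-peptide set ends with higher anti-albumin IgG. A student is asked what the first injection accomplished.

Such a gap arises when the test peptide raises the response, the comparison peptide lowers it, or both.

**1. Can the student conclude that priming helped?**

No. She can say only that the sets differ. Even a nonhomologous peptide that is initially silent can reduce later antibody titers by a factor of about three. Her preliminary checks did not cover the full regimen.

**2. What would separate the explanations?**

She should repeat both treatments alongside adjuvant alone, keeping the albumin injections identical. With mean log10 titers T (albumin peptide), C (yeast peptide) and A (adjuvant), T − A measures enhancement and A − C measures suppression. ANOVA with Tukey intervals gives their uncertainty, and 10^difference gives fold changes. Priming helped only if T exceeds both other means. If T and A agree and C is lower, the yeast peptide suppressed the response. Wide intervals leave it undecided.

**3. Could she subtract half a log instead?**

No. Support for the effect is too limited to predict what any given control will do. She must compare hers with adjuvant alone through the last immunization, then retest for responses to the yeast peptide.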